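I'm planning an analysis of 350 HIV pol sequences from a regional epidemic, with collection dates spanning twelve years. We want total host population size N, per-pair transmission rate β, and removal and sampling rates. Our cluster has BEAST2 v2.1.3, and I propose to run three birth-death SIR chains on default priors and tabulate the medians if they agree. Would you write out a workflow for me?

Run those chains, but add a separate analysis for N and β. With that version and those priors, idealized simulated epidemics yield an N about five times the truth and a β typically about a tenth of it, even when replicate chains agree. One likely contributor is that early growth depends on βN, so many hosts transmitting slowly resemble few transmitting quickly.

Not every lab gets the same results, so examine your own setup. Simulate several dated alignments of 350 sequences over twelve years with known N and β, analyze them exactly as you propose, and compare the estimates with the truth.

For the separate analysis, use kernel-ABC, which is approximate Bayesian computation with a tree-shape kernel. It recovers these two parameters much better on simulated data.

1. Infer a maximum-likelihood tree, root it, and scale it to time using the collection dates.
2. Set up a Markov chain over the SIR parameters with bounded uniform priors.
3. At each step, simulate ten trees under the proposed values and randomly prune each to 350 tips.
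4. Ladderize every tree, including yours, and divide its branch lengths by their mean.
5. Score each simulated tree against yours with the normalized subset-tree kernel, using a decay of 0.35 and a branch-length tolerance of 2. Average the ten scores. The chain favors proposals with higher averages.
6. Run about 10,000 steps, gradually lowering the acceptance tolerance, a separate setting, from 0.02 to 0.01. Book ample cluster time, since each step is far slower than in BEAST2.

N and β still trade off under this method, so their intervals may be wide. Fill their rows of your table with the kernel-ABC estimates and intervals, and fill the removal and sampling rows from BEAST2, which estimates those rates more accurately.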